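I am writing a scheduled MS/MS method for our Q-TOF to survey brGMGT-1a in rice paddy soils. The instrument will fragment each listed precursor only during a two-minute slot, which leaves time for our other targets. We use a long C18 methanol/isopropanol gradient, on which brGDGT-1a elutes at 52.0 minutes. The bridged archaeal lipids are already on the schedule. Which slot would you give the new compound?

Try 51.7 to 53.7 minutes for m/z 1019.994. Your target should closely follow brGDGT-1a, with apexes near 52.4 and 52.7 minutes. Changing the detector does not change elution order, and copying the early shift of your bridged archaeal lipids could leave you with no spectra of it at all. These estimates come from a single chromatographic method, so run a known positive extract and a paddy extract unscheduled first. Accept each peak only if whole-chain loss is suppressed, since brGDGT-1b shares the precursor mass but loses an alkyl chain readily.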